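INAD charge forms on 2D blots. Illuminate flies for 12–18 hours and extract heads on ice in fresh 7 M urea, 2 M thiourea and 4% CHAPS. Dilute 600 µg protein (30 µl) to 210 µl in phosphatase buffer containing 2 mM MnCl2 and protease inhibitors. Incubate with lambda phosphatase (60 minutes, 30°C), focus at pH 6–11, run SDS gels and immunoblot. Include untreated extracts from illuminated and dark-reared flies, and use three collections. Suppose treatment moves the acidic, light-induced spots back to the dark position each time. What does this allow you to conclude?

The sevenfold dilution leaves 1 M urea, about 0.3 M thiourea and 0.6% CHAPS, which might slow the phosphatase. Supply is otherwise ample: 600 µg of protein is roughly 12 nmol, carrying perhaps a few nanomoles of phosphate, while a few hundred units of enzyme can nominally turn over hundreds of nanomoles per minute on a model substrate. Even substantial inhibition leaves capacity over an hour. Inadequate activity would also leave the acidic spots in place, which is not the result observed.

The untreated extracts do not control for the warm incubation, so chemical changes need consideration. Fresh 1 M urea generates little cyanate in an hour at 30°C, and deamidation generally takes days or longer under such conditions. To explain the result, either would have to alter most of the shifted INAD within that hour. Both also make proteins more acidic, whereas the observed movement is towards the basic end.

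Endogenous enzymes are the other possibility, but they have been exposed to concentrated denaturant, and protease inhibitors are present. Proteolysis would have to remove just enough charge to reproduce the dark position each time, without visibly changing the molecular mass, which is unlikely. A fly phosphatase might recover some activity on dilution, but it would also be removing phosphate, so the interpretation would be the same. A mock incubation without enzyme, or with vanadate added, would establish that lambda phosphatase specifically was responsible.

The result supports the conclusion that the light-induced acidic forms of INAD are phosphorylated, and that phosphorylation accounts for their resolvable charge difference from the dark form. It does not identify the residues, the kinase or the exact number of phosphates, nor does it distinguish increased kinase activity from reduced dephosphorylation in light. It also does not show that dark INAD is phosphate-free, which would require treating the dark extract too.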